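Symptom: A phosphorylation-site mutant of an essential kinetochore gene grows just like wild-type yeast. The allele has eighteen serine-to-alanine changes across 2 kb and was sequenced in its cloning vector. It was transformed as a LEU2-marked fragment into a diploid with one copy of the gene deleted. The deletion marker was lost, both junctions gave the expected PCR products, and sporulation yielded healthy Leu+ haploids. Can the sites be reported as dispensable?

Possible cause: The haploids may lack some substitutions. The diploid's intact chromosome can restore wild-type codons during integration, and junction PCR shows only where the fragment landed.

Check: Amplify and sequence the whole gene from haploids derived from several independent transformants. Inspect all eighteen codons, particularly those far from LEU2. Count reverted sites as untested.

Remedy: If losses recur, introduce the full allele with its native promoter on a centromeric plasmid. Sporulate, recover deletion haploids carrying it, resequence, and compare growth against the wild-type gene on the same vector.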